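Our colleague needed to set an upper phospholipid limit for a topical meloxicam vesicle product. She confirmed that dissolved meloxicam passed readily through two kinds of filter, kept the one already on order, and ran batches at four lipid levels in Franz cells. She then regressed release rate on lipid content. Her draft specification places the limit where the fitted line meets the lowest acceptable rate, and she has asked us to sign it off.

The limit is premature, because the fitted trend may reflect filter interference that grows with lipid. Dissolved meloxicam cannot exclude this, however closely the filters agree on it or however far it outpaces the batches.

She should test all four levels on both filters, with matched pores, giving priority to the highest. For each, she needs the release rate, lag and drug extractable from the used filter. A between-filter rate ratio that drifts beyond replicate scatter signals interference. She should then refit using a filter whose lags and retention stay small at every level.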